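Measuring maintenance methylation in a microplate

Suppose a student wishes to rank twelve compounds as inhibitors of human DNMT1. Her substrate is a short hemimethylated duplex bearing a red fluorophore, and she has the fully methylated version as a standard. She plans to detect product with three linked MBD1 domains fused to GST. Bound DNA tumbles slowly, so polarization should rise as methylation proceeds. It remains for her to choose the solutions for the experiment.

Physiological saline is a poor choice. In 150 mM NaCl, the fusion binds substrate and product almost equally, probably through nonspecific electrostatic contacts. Discrimination requires much more salt and, because salt weakens binding, micromolar protein.

DNMT1 is itself inhibited by salt, so the reaction is run without NaCl. An equal volume of 3 µM fusion in 800 mM NaCl then halts it, displaces the enzyme, and establishes **400 mM NaCl and 1.5 µM fusion**. The final mixture also contains 10–20 nM DNA, 20 mM HEPES at pH 7.4, and 0.5 mM each of EDTA and DTT.

Because laboratories report mixed outcomes, these values need local confirmation. Titrate the fusion to several micromolar against both duplexes, from 150 to at least 400 mM NaCl. Select a large Kweak/Ktight ratio at which product still nears saturation, and use protein near √(Kweak × Ktight). Standards spanning 0–100% product should respond linearly after 10–15 minutes. Finally, test each inhibitor on an enzyme-free 1:1 mixture of the duplexes, where a shift reveals interference with detection.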